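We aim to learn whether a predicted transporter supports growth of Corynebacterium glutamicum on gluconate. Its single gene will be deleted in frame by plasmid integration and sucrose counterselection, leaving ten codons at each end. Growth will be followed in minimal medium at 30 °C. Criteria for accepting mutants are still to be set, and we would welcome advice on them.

The edit is made at one site, but the inference requires absence from all sites. Whenever those differ in scope, confirming that the operation worked locally can certify something that isn't true overall. Here, sucrose resistance would suggest vector loss, and a short flanking product would show the intended allele. Neither would reveal the transporter gene elsewhere. An expressed copy could sustain growth and lead you to reject a real gluconate transporter.

I raise this because pMAD deletions in Bacillus subtilis, also made by integration and excision, sometimes leave a copy of a single-copy target at another locus. The evidence is limited and the cause unknown, so whether C. glutamicum behaves similarly is an open question.

I would require three results from each of several independent, purified clones: the correct junction using primers outside the arms, no backbone product, and no product from primers wholly inside the deleted sequence. Keep that last pair off the retained codons and any regions shared with paralogs. The parent should amplify, a no-template reaction should not, and candidate DNA should yield an unrelated control product. Restreak any internally positive clone, test fresh DNA, and reject it if the band returns.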